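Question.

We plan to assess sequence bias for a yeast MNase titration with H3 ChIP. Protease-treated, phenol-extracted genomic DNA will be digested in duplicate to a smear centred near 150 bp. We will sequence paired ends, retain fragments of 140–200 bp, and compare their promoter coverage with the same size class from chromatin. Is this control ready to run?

Model answer. A fixed length window invites suspicion, because a filter suited to typical objects can silently remove an unusual class. In chromatin, fragile nucleosomes are cut below 140 bp even by light digestion, making occupied promoters look depleted.

That error requires histone-bound particles to be present and overlooked. This DNA has been stripped of protein, so it contains none. Any regions lost from the window reflect the cutting and library biases that the control is meant to measure.

The control is ready. Digest the duplicates, keep the 140–200 bp fragments, normalize to their total, and compare coverage with the matching chromatin class as planned.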